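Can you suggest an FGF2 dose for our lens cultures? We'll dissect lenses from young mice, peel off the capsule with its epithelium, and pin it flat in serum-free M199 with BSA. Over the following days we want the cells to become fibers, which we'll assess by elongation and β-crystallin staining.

With a signal that can either maintain tissue or change it, the dose has to follow the purpose. Excess misleads when controls are supposed to stay as they were in the animal. Intact lenses, for instance, need only about 1 ng/mL for a day, and 5–25 ng/mL already oversuppresses their basal protrusions and tightens tip packing.

You, however, are culturing epithelial explants in order to differentiate them. There are no existing fiber tips to preserve, and a strong response is what you want. Use the customary 100 ng/mL or so, renew it when you change the medium, and compare elongation and β-crystallin with untreated explants.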